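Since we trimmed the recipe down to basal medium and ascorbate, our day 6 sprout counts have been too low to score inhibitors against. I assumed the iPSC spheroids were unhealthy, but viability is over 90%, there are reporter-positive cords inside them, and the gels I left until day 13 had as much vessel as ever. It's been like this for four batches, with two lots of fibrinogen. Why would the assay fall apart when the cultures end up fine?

Most likely you removed the sprouting cue. Added VEGF and FGF2 drive early outward sprouting. Without them, networks begin inside the spheroids, probably using their own signals, and reach a similar final area. Your internal cords fit this, and the normal day 13 vessels argue against bad cells or gels.

Lines may differ, so next batch, image the same wells daily from day 5 to 13, comparing:

- Basal medium with ascorbate, to see whether sprouting is merely delayed.
- The old recipe, as your timing reference.
- Basal medium with ascorbate, 50 ng/mL VEGF-A and 20 ng/mL FGF2 from day 2, which should restore early sprouting.

If the factors don't help, restore the other omitted components individually, or fall back on the old recipe.

Then screen with and without the factors on the same plate, each against its own vehicle, and accept hits from either. A compound can abolish vessels in one medium and spare them in the other, so one compromise dose could miss hits.

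Score supplemented sprouting around day 6, while it is still rising, since a plateau can hide partial inhibition. Score vessel area, branching and morphology in both media at days 12 to 14. To test sprouting with less effect on differentiation, start inhibitors just before sprouts emerge, and refresh them at each feed. Half medium changes help retain secreted factors.

Before screening, confirm your windows with vehicle and a VEGFR inhibitor such as axitinib. For sprouting, total reporter-positive length outside the spheroid may separate them better than counts.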